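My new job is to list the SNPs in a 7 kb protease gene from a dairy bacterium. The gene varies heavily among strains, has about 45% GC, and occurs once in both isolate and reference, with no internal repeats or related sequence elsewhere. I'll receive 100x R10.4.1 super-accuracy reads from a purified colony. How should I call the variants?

A long stretch crowded with differences makes me ask whether its reads could be mistaken for something else. When such a stretch has a near duplicate, the aligner can shuffle reads between the two. True alleles get diluted, Clair3 can stay silent, and ordinary depth hides the loss.

That requires a second location, either to attract my reads or to contribute foreign ones. This gene has none in either genome, and nothing within it repeats. Its reads have one place to go, and dense variation alone is something Clair3 usually handles well.

I'll take the standard route, then. I'll align to the whole reference with minimap2, run Clair3 in haploid mode with the model matching the basecaller, apply our normal quality filter, and report the SNPs within the gene.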